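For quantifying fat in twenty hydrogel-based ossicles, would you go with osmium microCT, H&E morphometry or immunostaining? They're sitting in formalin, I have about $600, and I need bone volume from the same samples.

I'd use perilipin-1 immunostaining for fat, after a plain microCT scan for bone. Residual hydrogel and the holes it leaves can resemble adipocytes on H&E, whereas perilipin outlines real ones. Osmium gives whole-graft fat volume, but it needs a second scan, is highly toxic, compromises later staining and may stain some gels. It is also unlikely to fit your budget.

Move the samples into 70% ethanol once they have had 24 to 48 hours in formalin, since long fixation weakens staining and can leach mineral. Scan before decalcifying, at about 10 µm voxels and 55 kVp, with one bone threshold throughout. Stacking several ossicles per tube, separated by foam, saves billable time.

Then decalcify in 10 to 14% EDTA at pH 7.4 for one to two weeks and embed in paraffin. Cut 5 µm sections at three to five evenly spaced levels, because fat is patchy. Start with citrate retrieval and the antibody at around 1:200, with a fat pad as your positive control. Use charged slides and retrieve overnight at 60°C if the bone lifts. In QuPath, measure the area enclosed by the stained rings, and report it relative to both total graft area and marrow space.

Money will be tight, so get the scan quote first. As rough figures, allow $200 to $300 for self-service scanning and $150 to $250 for a small antibody vial, leaving the rest for consumables. That assumes you can section in-house and borrow detection reagents. Putting several ossicles in each block helps.

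If you have to pay for sectioning, do H&E morphometry on all twenty and check four or five against perilipin with a borrowed aliquot. H&E alone is fine if that check agrees. I'd choose osmium only if three-dimensional fat distribution is the main question and a nearby lab already runs it, in which case keep the samples out of ethanol, which extracts lipid.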